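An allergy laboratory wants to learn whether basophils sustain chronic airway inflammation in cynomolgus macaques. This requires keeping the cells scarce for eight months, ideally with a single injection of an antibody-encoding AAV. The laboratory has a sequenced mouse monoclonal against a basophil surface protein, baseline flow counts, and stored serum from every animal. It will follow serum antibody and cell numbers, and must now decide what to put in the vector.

Most people would first graft the binding loops onto macaque frameworks or add immunosuppression, because vectored HIV antibodies often vanish within weeks. Consider how that loss comes about.

Serum concentration settles near production rate divided by clearance. Anti-drug antibodies (ADA) raise clearance, but cells return only when concentration drops below the depleting level. A modest response can therefore be harmless. HIV broadly neutralizing antibodies carry unusually heavy mutation, which correlates with ADA, so their failure rate may greatly overstate the risk for an ordinary mouse antibody. Meanwhile, grafting risks affinity, and immunosuppressants would alter the inflammation being measured.

It follows that a simple chimera deserves the first pilot.

1. Retain the mouse variable domains, favoring the good binder nearest its germline.
2. Attach macaque constant regions, using IgG1 with LS substitutions to slow clearance and a C-terminal heavy-chain tag.
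3. Use a CMV enhancer/chicken beta-actin promoter and a furin-P2A linker. Put three miR-142 target sites in the 3′ untranslated region to reduce expression in antigen-presenting cells.
4. Test native and codon-optimized chains, take the most productive pair, and verify binding.
5. Enroll AAV9-seronegative animals whose target allotypes all bind.
6. Divide 3 × 10^12 genome copies/kg of AAV9 among six intramuscular sites, without immunosuppression.
7. Follow antibody, ADA, basophils, and other target-bearing lineages. Stain for the tag to reveal coated survivors.

Provisionally, expect antibody to settle at tens of µg/mL, whereas a few may suffice. That margin explains why a small ADA rise in the second month need not matter. Reconsider grafting or drugs if ADA climbs while antibody collapses and basophils return.

Support comes from one NK-cell antibody in a few macaques whose SIV infection may have softened ADA, and the reason for its durability is unproven. Confirm persistence in your own uninfected pilot before expanding.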